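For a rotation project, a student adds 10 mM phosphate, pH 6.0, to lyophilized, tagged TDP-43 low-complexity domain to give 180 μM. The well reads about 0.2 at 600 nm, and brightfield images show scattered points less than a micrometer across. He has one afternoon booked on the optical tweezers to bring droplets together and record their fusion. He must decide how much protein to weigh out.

**1. Does the weak reading mean that he needs more protein?**

No. It is tempting to argue from the equilibrium volume fraction, (C − Csat)/(Cdense − Csat), which grows as the total concentration C rises from the saturation value toward the dense-phase value. Yet this expression predicts neither scattering nor fusion. Dissolved at high concentration, this domain can become stuck as very small droplets that scatter weakly and do not merge. A sample near saturation and one far above it can therefore give the same OD600.

To distinguish them, he should add one volume of the same buffer and observe for several minutes. A stalled sample may develop larger droplets and turn cloudier, whereas one near saturation should clear.

**2. What should he prepare for the tweezers?**

Given a single attempt, he should make a fresh sample at about 40 μM, where he can expect fusing droplets a few micrometers wide. Merely halving his present concentration is likely to give a cloudier sample whose droplets still only stick.

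With more material, he should prepare 20, 40, 80 and 160 μM. He should equalize the final pH, because the powder carries purification acid, and examine each at the same age. The best sample has large droplets and the greatest proportion of contacts ending in fusion. If the project permits RNA, 20 ng/μL yeast RNA can make droplets fuse at around 100 μM protein with little change in cloudiness.

**3. If two trapped droplets will not merge, are they aggregates?**

Not necessarily. Stalled droplets can stay in contact for minutes without merging while amyloid remains undetectable. He should see whether dilution changes them, monitor thioflavin T in a companion well, and collect his recordings before that signal climbs.

The suggested concentrations are only a guide, since support is largely qualitative and confined to one construct. Overly strong helix contacts are an unproven explanation, and pH drift may contribute. A different tag, salt, pH or preparation calls for a new series.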